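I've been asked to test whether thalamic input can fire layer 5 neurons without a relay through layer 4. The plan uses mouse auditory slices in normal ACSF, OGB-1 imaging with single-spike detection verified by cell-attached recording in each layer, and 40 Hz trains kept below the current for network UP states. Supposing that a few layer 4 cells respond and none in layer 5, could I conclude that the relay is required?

The usual objection would be that the dye misses single spikes, but the calibration deals with that. I'm more troubled by drawing an all-or-none conclusion from one modest input. Thresholds vary, and a cell just short of its own looks the same as one that could never respond. It reminds me of counting tumour cells in blood, where a stain adequate for strongly expressing cells leaves most weak expressers invisible.

My overlooked population would be layer 5 cells that receive thalamic input, but too little at this current to spike. I could end up claiming an obligatory relay when I had merely understimulated. Better optics wouldn't help, since there would be no spikes to see.

In auditory slices, UP states often start at lower currents than short-latency firing, probably because a few excitable deep neurons set off the rest. Keeping below them would cost me the very cells I'm looking for. That ordering rests on little data, so I'll run an intensity series. Unless reliable direct spikes appear well before bursts, I'll take a current that evokes UP states trial after trial and wash in ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate. Once bursts are absent and the early field potential matches its earlier size, I'll map both layers in that solution.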